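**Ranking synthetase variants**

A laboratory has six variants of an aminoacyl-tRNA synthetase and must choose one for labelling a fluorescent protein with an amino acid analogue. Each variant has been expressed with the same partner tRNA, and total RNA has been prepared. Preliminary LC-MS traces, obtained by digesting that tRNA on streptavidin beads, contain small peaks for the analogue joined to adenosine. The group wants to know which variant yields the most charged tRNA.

A ranking is meaningful only if recovery is adequate and alike for all variants. The obvious response to small peaks, adding beads, can undermine it. Once the beads can bind all the probe, more of them capture little extra tRNA and can hinder product recovery from a small digest. Twice the necessary mass may leave well under half the signal, enough to make a useful enzyme look inactive.

**Size the pellet.** Use bead mass (mg) = 1.25 × probe (pmol) ÷ rated oligonucleotide capacity (pmol/mg). Thus 400 pmol of probe requires 0.5 mg of beads rated at 1,000 pmol/mg. With low-capacity beads, try reducing probe before accepting a larger pellet.

**Confirm the choice.** The penalty is not established across bead types or tRNAs. Run triplicates of one RNA at 0.5, 1 and 2 times the calculated mass, and adopt the lowest with near-maximal signal. Strengthen weak peaks with more RNA.

**Capture.** Incubate probe and RNA, initially 250 µg, at 50°C for one hour in 500 µl of 2× SSC at pH 4.8. Cool, bind to the beads and wash with the same buffer.

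**Release.** To beads in 10 µl of buffer, add 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate. Allow ten minutes at room temperature, stop with 2.2 µl of 50% trichloroacetic acid, and centrifuge.

**Quantify.** Spike a fixed aliquot with a constant amount of internal standard, and measure the leftover liquid to obtain total supernatant volume. After LC-MS, calculate (summed 2′ and 3′ areas ÷ standard area) × (total volume ÷ aliquot volume). No-RNase and unrelated-probe controls should be blank.

**Rank.** Compare replicate means obtained at identical bead mass and RNA input. A standard added after digestion cannot correct losses on the beads, and dividing by RNA mass is unreliable because the response need not be proportional.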